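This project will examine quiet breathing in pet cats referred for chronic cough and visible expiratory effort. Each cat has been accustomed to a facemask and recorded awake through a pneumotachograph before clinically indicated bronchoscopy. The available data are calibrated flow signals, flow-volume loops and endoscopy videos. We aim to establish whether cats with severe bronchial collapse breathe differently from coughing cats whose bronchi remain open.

The primary outcomes will be measured against time. In dogs, severe collapse can cause a brief rush of air followed by prolonged, very slow exhalation. Because the slow phase carries little volume, loops compress it and scooping indices can remain normal. Loops would conceal it equally in cats.

After verifying zero flow and mask fit, we will select five to ten regular breaths without resting pauses. Expiratory time (Te) will extend to the next sustained inspiration, ignoring momentary zero crossings. We will report each cat's medians for two outcomes.

1. The low-flow fraction is the time from the post-peak fall below 25% of peak expiratory flow to the end of expiration, divided by Te.
2. The area percentage is 100 × ∫V(t)dt / (tidal volume × Te), where V(t) is the volume not yet exhaled.

We predict a larger fraction and a smaller area with collapse. Loops will remain secondary, since bronchitis can cause scooping. Whether cats share the canine pattern is uncertain, so we will borrow no canine cutoffs. Endoscopy will be graded blind, and any proposed threshold will require testing in new cats.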